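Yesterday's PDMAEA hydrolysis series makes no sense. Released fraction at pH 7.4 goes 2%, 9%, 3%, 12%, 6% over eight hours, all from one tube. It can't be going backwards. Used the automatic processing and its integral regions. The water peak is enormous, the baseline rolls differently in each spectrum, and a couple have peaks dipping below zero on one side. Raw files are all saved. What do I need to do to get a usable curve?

You can probably rescue this by reprocessing the raw files. Peaks dipping on one side mean bad phasing, and the rolling baseline from the water signal can easily shift small integrals by this much.

1. Reload the FIDs and process them identically, with about 0.3 to 1 Hz line broadening and twofold zero filling.
2. Phase each spectrum by hand, zero order first and then first order sparingly. Judge by the sample peaks and ignore the water.
3. Align the spectra to your internal reference, or a stable sharp peak. Amine signals move with pH, so check that none has drifted out of its region.
4. Correct the baseline locally with a low-order polynomial, excluding the water and anchoring on empty regions. Make sure it does not remove the broad polymer signals. If a roll persists, try backward linear prediction of the first few FID points.
5. Set your own regions, well away from water. The N-methyl signals near 2.9 ppm are strongest, but free dimethylaminoethanol overlaps the polymer there, so fit them as sharp and broad components. Cross-check with the free alcohol's methylene near 3.9 ppm if its baseline is clean.
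6. Calculate the released fraction as free divided by free plus bound, correcting for proton counts if you compare different groups.

Try the 9% and 3% spectra first, then overlay the series scaled to the polymer backbone. The sharp peaks should grow steadily and free plus bound should stay constant. Process one spectrum twice from scratch to estimate your error, since reversals smaller than that mean nothing.

If the baselines will not flatten, check whether the start of each FID is clipped. That means receiver overload, which processing cannot reliably repair. In that case, rerun a fresh sample in D2O buffer with presaturation, a lower fixed gain and a relaxation delay of five times T1. Rates in D2O can differ, so use 10% D2O with good water suppression if you need to match earlier aqueous data.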